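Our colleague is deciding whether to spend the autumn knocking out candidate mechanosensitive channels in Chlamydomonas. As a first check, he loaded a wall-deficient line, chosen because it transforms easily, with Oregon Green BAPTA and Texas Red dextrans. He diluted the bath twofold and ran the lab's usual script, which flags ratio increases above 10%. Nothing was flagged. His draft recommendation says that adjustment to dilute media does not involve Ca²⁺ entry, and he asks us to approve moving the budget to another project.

The budget decision should wait, because this assay could easily come out blank in an alga with a working Ca²⁺ response.

The largest problem is the strain. Lacking a wall does not make Chlamydomonas generally more osmosensitive. Such lines may give no spikes after a hypo-osmotic shock that activates half or more of walled cells. Knockouts made in a silent parent would also be uninformative, as there would be no signal to lose. In addition, twofold dilution is too mild, and the script's cutoff lies above the typical spike of roughly 6%.

I recommend repeating the check as follows.

1. Shoot both dyes into a walled wild type and the present line. Rest them for two hours and use cells that still swim.
2. Bathe attached cells in 5 mM HEPES (pH 7.4) with 1 mM KCl and about 300 µM free Ca²⁺, flowing at 3 ml/min.
3. While imaging at 3-5 frames per second, replace this abruptly with 50 µM CaCl₂ in deionized water.
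4. Smooth each cell body's green/red ratio (Savitzky-Golay, window 5, order 2) and divide it by an asymmetric least squares baseline. Accept runs of at least two frames above 1.03, using unshocked cells to measure false detections.
5. Look in the wild type for a handful of brief spikes during the first minute. Confirm that they largely vanish when EGTA removes external Ca²⁺ or when 10 µM ruthenium red is present.
6. If the present line remains silent, challenge it with 120 mM NaCl to see whether its dye works.

If only the wild type spikes, the channel project remains reasonable, and the knockouts should be built in that background. He should avoid claiming that the wall is the sensor, since the strain difference rests on sparse evidence without genetic rescue.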